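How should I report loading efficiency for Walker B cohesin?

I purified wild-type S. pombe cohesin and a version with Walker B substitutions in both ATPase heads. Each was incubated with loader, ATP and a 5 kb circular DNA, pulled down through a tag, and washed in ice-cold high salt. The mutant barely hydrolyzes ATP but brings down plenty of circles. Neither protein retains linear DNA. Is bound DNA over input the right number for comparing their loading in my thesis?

That ratio currently measures total salt-resistant entrapment, which can greatly overstate loading by your mutant.

Walker B cohesin binds ATP and can form a gripping intermediate with the loader. In that state, DNA runs through a channel between the loader and Smc3, before entry into the main ring. The channel remains closed in cold salt, trapping circles while linear molecules slip away. Your linear control therefore looks the same whether or not loading has finished.

What separates the states is a long stay in warm, concentrated salt. The intermediate lets go, whereas rings loaded by hydrolysis mostly hold on.

Run both proteins with and without ATP. Quench in chilled 750 mM NaCl buffer and bind to beads at 4°C, using nucleotide-free solutions from the quench onward. Do one cold 750 mM wash and three cold 500 mM washes. Next, resuspend each sample in 500–750 mM NaCl, using the same concentration throughout, and halve it. **Put one half at 32°C for a full hour**, with its partner on ice. Collect the supernatants, give the beads another cold high-salt wash, rinse at roughly 100 mM NaCl, and elute.

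For your thesis, divide the DNA in the warmed eluate by half the reaction's input, and show the no-nucleotide background alongside it. List the cold result separately. Cold minus warm approximates the intermediate plus any loaded complexes lost during incubation.

Expect wild type to keep most of its signal and any stalled mutant complexes to lose theirs. Blot the beads to rule out loss of cohesin itself, and look for intact circles in the supernatant to rule out a nuclease. Verify that cutting releases whatever DNA survives warming.

The evidence for these conditions is limited, and mutants may differ. Sample several incubation times, then use one where the mutant signal has reached a plateau and wild type still holds DNA. A few warm minutes may not be enough.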